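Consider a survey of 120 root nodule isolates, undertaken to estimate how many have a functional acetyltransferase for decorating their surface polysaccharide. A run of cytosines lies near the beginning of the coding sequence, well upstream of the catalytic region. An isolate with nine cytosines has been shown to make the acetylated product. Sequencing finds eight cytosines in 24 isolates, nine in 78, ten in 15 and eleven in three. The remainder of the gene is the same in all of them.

The usual approach is to score in-frame tracts ON and frameshifted tracts OFF, and its weakness is that an intact frame does not guarantee an active enzyme. A tract that differs from a proven allele by three bases, or any multiple of three, changes the number of amino acids in the protein. Such lengths have to be left unresolved until they are assayed.

This collection contains no such length. Subtracting the active length of nine from the observed lengths gives −1, 0, +1 and +2. Every in-frame isolate therefore encodes exactly the protein whose activity has been demonstrated, and the usual rule can be applied as it stands.

Score the 78 isolates with nine cytosines ON. Score the other 42 OFF, because their frameshifts occur before the catalytic region is translated. The predicted fraction with a functional enzyme is 78/120, or 65%. Report it as a single figure, since no allele requires a further assay before it can be classified.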